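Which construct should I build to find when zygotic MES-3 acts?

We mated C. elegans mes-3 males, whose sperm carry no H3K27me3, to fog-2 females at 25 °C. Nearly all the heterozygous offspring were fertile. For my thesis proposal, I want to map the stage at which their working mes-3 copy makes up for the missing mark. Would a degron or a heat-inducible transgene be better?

Building either now would commit your thesis to a rescue you haven't demonstrated. With sensitized mothers, roughly three quarters of heterozygous offspring are sterile despite their working copy. Those mothers reportedly must be mes-3/+ and also fem-2(ts). Yours were neither, and you cannot assume that 25 °C made the test more stringent.

Make this positive control your first aim, and run it next to your current cross. Propagate mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. Warm L4 hermaphrodites to 24 °C and select GFP-positive females from the following generation, checking for absence of selfing. Give them either GFP-negative males born to heterozygotes at 15 °C or those males' GFP-positive brothers. Hold everything at 15 °C from mating onward. Score adult hermaphrodites by genotype in at least three independent repeats.

Once unmarked sperm give high sterility and controls stay low, change the feminizing mutation and rearing temperature one at a time, preserving the mothers' temperature history. This is worth doing because the maternal requirement has little comparative support. Any zygotic protection will appear as the gap between homozygous and heterozygous siblings, and you should expect it to be modest.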